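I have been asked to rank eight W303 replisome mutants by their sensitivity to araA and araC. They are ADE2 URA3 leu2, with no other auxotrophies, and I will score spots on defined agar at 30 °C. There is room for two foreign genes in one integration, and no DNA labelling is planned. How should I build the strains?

These drugs have to pass two stages, entry and activation, before they can act. Engineering helps most at whichever stage is holding things up, and that can differ between similar compounds.

It is tempting to imitate BrdU strains, with hENT1 and one broad kinase such as deoxycytidine kinase (DCK). But DCK handles araA relatively poorly, so I could flatten the araA ranking and call sensitive mutants normal.

For these two drugs the answer happens to be known. On defined medium without thiamine, adenine, uracil and leucine, native uptake suffices, and the first phosphorylation is what limits. I will therefore integrate human adenosine kinase under the TEF1 promoter and human DCK under the ADH1 promoter at LEU2, and use that medium. After blotting for both kinases across the panel, I will titrate from 10–20 μM over five days, alongside kinase-free cells carrying the empty LEU2 vector, and choose doses that spare the engineered parent but inhibit an engineered Pol δ proofreading mutant.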